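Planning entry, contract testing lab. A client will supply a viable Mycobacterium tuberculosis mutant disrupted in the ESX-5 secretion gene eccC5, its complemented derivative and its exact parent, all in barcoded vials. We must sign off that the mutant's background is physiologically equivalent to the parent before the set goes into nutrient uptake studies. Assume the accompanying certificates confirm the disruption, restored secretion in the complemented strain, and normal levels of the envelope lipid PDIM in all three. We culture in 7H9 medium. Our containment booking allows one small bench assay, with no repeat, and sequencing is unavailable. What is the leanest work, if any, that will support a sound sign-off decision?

Your certificates establish that the gene is disrupted, that secretion can be restored and that PDIM is present. The harder point is why this mutant is alive. ESX-5 supports nutrient passage across the outer membrane, and losing a core component is normally lethal or severely limiting unless the envelope becomes more permeable. A viable isolate may therefore have been selected for a second change affecting exactly what your client intends to measure.

PDIM loss is the most obvious such change, and the certificates exclude it. They do not exclude altered channels or other envelope lipids. Restored secretion does not help either, since it would occur with a compensating mutation still present. Barcodes protect against mix-ups, and having the exact parent removes lineage differences, but neither addresses changes acquired while the mutant was being isolated. Matching growth in 7H9 would also be weak evidence, because a leaky strain can grow normally there.

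The complemented strain gives you the useful comparison. It carries the mutant's background with ESX-5 working again, so it should have parental permeability if that background is sound. A difference in the mutant alone could simply reflect the disruption. Ethidium bromide accumulation tests this on one plate and responds to several kinds of envelope change. Reduced efflux could also raise the signal, but that would equally undermine equivalence. Unequal cell density or growth phase could mislead you, so those need matching.

Run one ethidium bromide accumulation plate with all three strains, using triplicate, density-matched, mid-log 7H9 cultures. Sign off, limited to measured permeability, only if the complemented strain matches the parent within a preset margin, such as 20%. Otherwise withhold sign-off. I consider a hidden permeability change a substantial risk, though unproven, and the certificates alone cannot exclude it.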